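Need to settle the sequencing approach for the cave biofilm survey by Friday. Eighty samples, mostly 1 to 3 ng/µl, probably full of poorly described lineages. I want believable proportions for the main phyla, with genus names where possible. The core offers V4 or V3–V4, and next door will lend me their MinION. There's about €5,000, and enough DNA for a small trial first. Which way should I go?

Go with V4, using the updated 515F/806R primers and 2 × 250 reads. It covers bacteria and archaea broadly, and the near-complete read overlap keeps errors low. V3–V4 adds some genus resolution but usually misses more archaea. MinION full-length 16S is better for naming well-described organisms, but cannot supply names missing from the databases.

1. Get a quote by Friday for about 96 libraries at 50,000 reads each, including extraction blanks, PCR blanks and a mock community. Roughly €2,000 to €3,500 is a reasonable planning figure.
2. Trial six contrasting samples with 2 to 5 ng DNA and 25 to 30 cycles. Include a tenfold dilution of each, since better amplification after dilution reveals inhibition.
3. Use the remaining money for low-input shotgun sequencing of three or four of those, ideally before the main run. Comparing their 16S reads with the V4 profiles will expose major primer blind spots. Phylum-specific and total bacterial qPCR on the same extracts is a quicker check, though it has its own biases. Look for excesses too, since a phylum with poor predicted coverage can still amplify better than its competitors. Switch primers only if an abundant group is badly skewed in either direction and V3–V4 does better on those extracts.
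4. Run all eighty together, process with DADA2 and classify against SILVA, reporting each lineage at its deepest confident rank.

Expect many sequences to lack genus names, and keep them in the totals, because dropping them would distort your phylum proportions.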